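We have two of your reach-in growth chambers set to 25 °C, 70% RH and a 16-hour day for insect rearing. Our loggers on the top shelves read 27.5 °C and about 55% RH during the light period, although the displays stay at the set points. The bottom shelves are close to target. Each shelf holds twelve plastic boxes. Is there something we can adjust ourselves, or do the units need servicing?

You can probably fix this yourselves. The pattern suggests lamp heat trapped by the boxes, and warming air by 2.5 °C explains most of that humidity drop.

1. Compare the loggers side by side, then shield them from the lamps, since direct light inflates readings.
2. Leave about 5 cm around boxes and clear all vents. Halve the top shelf load for a day to test airflow.
3. If it stays warm, lower that shelf or dim the lamps, if your model allows.
4. Log for 48 hours, including inside a box, where it may be warmer still.

Keep the set points, since the bottom shelves are on target. Arrange servicing if a fan is weak or the difference persists in darkness or with shelves empty, and send us the logs and serial numbers.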